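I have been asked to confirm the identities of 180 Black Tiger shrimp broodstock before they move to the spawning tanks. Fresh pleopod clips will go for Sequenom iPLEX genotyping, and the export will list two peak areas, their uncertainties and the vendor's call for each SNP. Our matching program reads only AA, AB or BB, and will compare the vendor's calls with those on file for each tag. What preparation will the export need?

My first thought is whether the areas need adjusting. In these shrimp, ratios of raw areas can carry avoidable scatter, and taking each peak's uncertainty off its area can make homozygote clusters much tighter with little effect on heterozygotes. I would want that if I were computing continuous genotypes or pool frequencies. For pools I would also calibrate against all three genotype means, since homozygotes can remain well away from 0 and 1.

But this program reads only the vendor's discrete calls. I will never compute an allelic proportion, so adjusted areas would have nowhere to go and could not change a single match. The uncertainties belong in their usual role of quality control.

I will use them to help flag poor assays, leave no-calls as missing, and make sure the allele labels agree between the old and new files. Then I will load the vendor's calls as supplied and compare each animal with its record at the SNPs called in both.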